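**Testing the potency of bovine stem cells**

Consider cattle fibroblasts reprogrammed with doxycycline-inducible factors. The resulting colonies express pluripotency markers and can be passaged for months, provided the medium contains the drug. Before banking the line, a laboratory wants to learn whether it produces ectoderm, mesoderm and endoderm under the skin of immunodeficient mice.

Tumors from such cells grow with transgene support and may still need it after engraftment. Brief dosing followed by lengthy withdrawal can therefore leave little to examine. Supply doxycycline until the mass nears 10 mm, welfare permitting, allowing about seven weeks. Then stop, and excise it a week later for lineage staining, which can already reveal all three layers. Excise earlier if its diameter halves or drops to 5 mm. This schedule rests on limited experience with pig cells, so measure daily after withdrawal to learn how bovine grafts behave.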